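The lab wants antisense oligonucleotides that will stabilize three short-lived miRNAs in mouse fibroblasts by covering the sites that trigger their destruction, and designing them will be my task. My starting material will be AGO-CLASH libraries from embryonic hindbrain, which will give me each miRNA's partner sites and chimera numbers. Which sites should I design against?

A blocker needs the right site, so identification comes first. I can't just cover the busiest ones, as embryonic chimera numbers poorly forecast which conserved, well-paired sites drive degradation in fibroblasts.

I'll request probe enrichment for our three miRNAs. My candidates must lie in UTRs or noncoding RNAs, match the seed exactly, have at most seven successive mismatches afterward and form at least six successive pairs within the miRNA's last 13 nucleotides. Both paired parts must score above zero in vertebrate phyloP. From those our cells express, I'll take three per miRNA with the lowest 3′-region free energy, even if reads are scant.

I have no proof that this order is best, and other labs' experience with counts is mixed. I'll look up Cyrano and other active triggers in our data, and let counts contribute if they find them.

Next I need two CRISPR interference guides that each boost the miRNA without its passenger, then a 100–300 base pair deletion that raises it and blunts its ZSWIM8 dependence. I'll design blockers against the sites that pass both tests.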